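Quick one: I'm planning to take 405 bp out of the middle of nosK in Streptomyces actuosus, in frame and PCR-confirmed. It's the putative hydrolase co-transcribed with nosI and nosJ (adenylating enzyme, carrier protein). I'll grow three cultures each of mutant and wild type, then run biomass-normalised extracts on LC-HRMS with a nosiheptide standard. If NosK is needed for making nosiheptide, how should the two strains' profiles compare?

The main thing to consider is whether the deletion also disturbs nosI or nosJ, since losing either could mimic losing NosK. In-frame deletion relies on leaving transcription and neighbouring translation signals intact. Removing 135 internal codons introduces no premature stop or terminator and preserves the gene ends, where overlaps and ribosome-binding sites usually lie. An internal promoter or unrelated mutation is possible, but it would have to nearly shut down the pathway to mislead you, and nothing here suggests that. Restoring nosK in trans is the usual confirmation.

Extraction deserves a thought too. Broth analysis assumes a soluble, secreted product, whereas nosiheptide is poorly water-soluble and largely stays with the mycelium. Provided you extract the cells with organic solvent, this should not distort the comparison, and the wild type will show that recovery works.

If NosK is needed, all three wild-type extracts should show a peak matching the standard in retention time, fragmentation and accurate mass, with [M+H]+ near m/z 1222.16. That peak should be absent or drastically reduced in all three mutant extracts after biomass normalisation. A trace could reflect inefficient bypass, whereas wild-type levels would argue against a requirement. Given the partnership with NosI and NosJ, you may also see 3-methylindole-2-carboxylic acid or thiopeptides lacking the indolic side ring, although carrier-bound or unstable intermediates need not appear. Your design should give a clear answer, with loss of mature nosiheptide as the deciding result.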